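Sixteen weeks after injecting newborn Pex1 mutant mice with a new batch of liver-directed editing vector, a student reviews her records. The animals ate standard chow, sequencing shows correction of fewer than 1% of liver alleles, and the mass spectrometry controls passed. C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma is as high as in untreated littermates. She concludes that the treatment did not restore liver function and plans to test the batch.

What does editing below 1% tell you? It shows that almost all hepatocytes remain mutant, so no meaningful lipid rescue is expected.

When would unchanged C26:0-LPC be misleading? It misleads after substantial liver correction, when this separate, minor pool can stay high for months although total hepatic C26:0 and histology recover. These mice have no such correction for the marker to conceal.

Is the student's conclusion right? Yes, the sequencing supports ordinary treatment failure. She should go ahead and check the batch's titer and activity, along with her injection technique.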